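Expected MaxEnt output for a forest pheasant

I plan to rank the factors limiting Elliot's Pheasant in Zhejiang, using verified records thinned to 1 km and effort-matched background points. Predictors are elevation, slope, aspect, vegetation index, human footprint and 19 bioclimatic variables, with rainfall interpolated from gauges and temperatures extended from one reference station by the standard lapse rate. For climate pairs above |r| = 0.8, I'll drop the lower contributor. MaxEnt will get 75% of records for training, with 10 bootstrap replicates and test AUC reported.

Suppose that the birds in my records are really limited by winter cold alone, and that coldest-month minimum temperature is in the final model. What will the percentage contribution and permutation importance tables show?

Both tables describe how a fitted model uses its layers. Percentage contribution credits each gain during training to the variable whose feature was adjusted, while permutation importance measures the fall in training AUC when one variable is shuffled in the finished model. Either can single out cold only if the cold layer holds information that the other layers lack.

Here, minimum temperature in each cell equals the reference station's value minus a constant times the height difference. It is therefore elevation rescaled, with a correlation of essentially −1. The other temperature levels are also copies of elevation, while temperature ranges and seasonality are essentially constant across the map. Screening climate pairs removes the duplicate temperatures, but elevation is not a climate variable and stays in.

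Moderate leftover correlations, such as those with rainfall or human footprint, would probably only blur the ranking. This one is complete: any response to cold can be written equally well as a response to elevation. Credit then depends on the fitting path, feature construction and tie-breaking. Shuffling does not rescue the comparison, because it reveals only which copy the model happened to use. If cold were irrelevant and the birds followed a forest belt at the same heights, the tables could look identical.

The expected result is that elevation and minimum temperature together take most of the importance, divided arbitrarily. Either could lead, cold could score near zero despite being the true limit, and the two tables may disagree. Test AUC may still be good. A jackknife should show nearly equal gain for each alone and almost no loss when either is omitted. Keep one and report it as a combined elevation and temperature gradient. Separating them requires temperatures from many stations or loggers, with enough variation at equal elevation to distinguish cold from height.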